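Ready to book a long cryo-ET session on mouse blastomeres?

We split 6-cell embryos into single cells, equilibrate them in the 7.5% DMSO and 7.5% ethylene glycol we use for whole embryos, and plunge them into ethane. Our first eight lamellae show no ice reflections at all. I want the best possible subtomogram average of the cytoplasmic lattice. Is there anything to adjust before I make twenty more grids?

Drop to 2.33% DMSO plus 2.33% ethylene glycol. Give the cells 3 minutes in KSOM with 1.75% of each, then 3 minutes at 2.33%, and plunge them well spaced. That reliably vitrifies isolated 6/8-cell blastomeres, although stopping at 1.75% does not. Your whole-embryo dose is about triple their requirement, and the surplus weakens the protein-to-solvent contrast needed for alignment. Clean ice only tells you that you added enough. On your own plunger, try doses either side and keep the lowest reliable one. The resolution benefit is unquantified, so compare data at matched thickness and defocus.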